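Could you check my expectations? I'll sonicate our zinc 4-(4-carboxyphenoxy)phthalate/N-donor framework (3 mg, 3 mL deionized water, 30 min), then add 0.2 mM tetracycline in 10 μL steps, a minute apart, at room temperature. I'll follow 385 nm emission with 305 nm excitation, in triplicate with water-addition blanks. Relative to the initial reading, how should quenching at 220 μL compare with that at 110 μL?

The additions give about 7.1 µM tetracycline at 110 µL and 13.7 µM at 220 µL, a ratio of 1.93.

Emission would fall even without any interaction with the framework. Dilution contributes about 3.5% and 7%, which the water blanks capture along with settling. Tetracycline also absorbs at both 305 and 385 nm, removing roughly 10% and 20% of the signal in a 1 cm cell. Water blanks miss this, so assigning a molecular quenching constant requires an absorbance correction, but the effect rises with dose and preserves the comparison.

Framework breakdown could also cause dimming, since tetracycline chelates zinc. However, the total dose is only 44 nmol against several micromoles of zinc, enough to remove around 1%. Substantial destruction is therefore unlikely during 22 minutes in water.

Quenching should be clearly greater at 220 µL. If the Stern–Volmer response is approximately linear, blank-corrected I₀/I − 1 will be about 1.9 times its value at 110 µL, while the percentage of initial emission lost will less than double. For illustration, a 30% loss at 110 µL would become about 45% at 220 µL, and a 50% loss would become about 66%.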